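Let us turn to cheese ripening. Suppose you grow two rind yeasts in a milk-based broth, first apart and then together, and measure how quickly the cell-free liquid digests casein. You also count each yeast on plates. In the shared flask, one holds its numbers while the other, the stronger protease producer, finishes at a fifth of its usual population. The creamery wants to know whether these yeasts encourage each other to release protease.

The fivefold drop in the stronger producer is what should catch your eye. Does a fifth of the population make a fifth of the enzyme? Secreted activity can saturate with density, and that smaller population might make nearly the full amount. Scale by cell number and you could understate its contribution almost fivefold, then credit the gap to cooperation.

So grow each yeast by itself to several final densities covering both of its counts, with the same casein supply and harvest time. Fit V = un/(K + n), where n is density, u is the ceiling and K is the density giving half of it. Try a proportional line too, because the evidence for saturation comes from a few starch-degrading bacteria.

Mix supernatants to confirm that rates add after dilution, since proteases can destroy each other. Then total the curves at the shared-flask counts. That total minus the plain monoculture sum is the population effect. Your measurement minus that total is the apparent secretion effect, calibration error included. If both yeasts stay at their ceilings, the plain sum is all you need.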